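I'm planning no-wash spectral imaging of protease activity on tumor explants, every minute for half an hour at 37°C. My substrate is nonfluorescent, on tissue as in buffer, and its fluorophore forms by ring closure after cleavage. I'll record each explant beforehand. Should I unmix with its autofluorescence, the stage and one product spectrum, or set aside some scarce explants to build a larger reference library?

Best answer: Use the three spectra you already plan to collect.

Leaving excess reagent on a specimen does raise a question, because anything else that registers at your wavelengths can be tallied as product. That is how bacterial spores lacking dipicolinic acid can seem to contain plenty, when other material absorbs the same ultraviolet light. In imaging like yours, the offender is often a quenched probe, whose complete dye leaks some light before activation. That makes inactive tissue look active, and the intact form needs its own reference if its spectrum is distinct.

But for that to happen, the starting material must emit, and yours has no fluorophore until it is cut. However much uncleaved substrate pools on an explant, it adds no fluorescence to misassign. Your pre-scan already covers the tissue's own glow. Fit the single product spectrum alongside tissue and stage, and keep those explants as replicates.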